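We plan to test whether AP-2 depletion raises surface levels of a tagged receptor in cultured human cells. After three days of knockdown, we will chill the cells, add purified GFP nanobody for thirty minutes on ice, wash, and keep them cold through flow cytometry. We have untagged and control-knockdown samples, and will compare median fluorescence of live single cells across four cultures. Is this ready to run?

You are reading one compartment from a whole-cell total, which is risky whenever the label can move elsewhere and stay bright. In a living worm that constantly secretes such a nanobody, label enters neurons with the receptor and probably builds up a store that outshines the surface. Blocking endocytosis then dims the cell, so one has to identify the dominant pool before interpreting brightness.

Building that store requires uptake while nanobody is present. Your cells first meet it on ice, where endocytosis is effectively stopped, and they never warm up. Receptor internalized during the preceding three days is unlabelled, and intact membranes keep the nanobody away from it.

Run the experiment as written, and read higher fluorescence as more receptor on the surface.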